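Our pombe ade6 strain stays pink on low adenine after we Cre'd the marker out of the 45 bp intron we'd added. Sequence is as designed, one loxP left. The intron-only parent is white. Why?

Most likely the leftover loxP is impairing splicing, which can happen even with the donor, branch point and acceptor intact. It adds 34 bp to a 45 bp intron, and its inverted repeats can form a stable hairpin. Pink rather than deep red would fit some correct message still being made. Some introns tolerate loxP well, though, so check the RNA before rebuilding.

The possibilities, likeliest first, are:

1. The hairpin or altered spacing obstructs splicing, especially if loxP lies between the branch point and acceptor, which pombe keeps very close together. Move it upstream of the branch point, with unstructured, AT-rich sequence separating it from both that and the donor. Moving it without that padding may not be enough in so short an intron. Length alone is less likely, since many pombe introns exceed 80 bp.
2. The scar supplies a cryptic splice site. In one orientation, the loxP spacer resembles a donor, so reversing it may help.
3. The clone picked up an unrelated mutation. Suspect this if independent excisants are white, and switch to one of those.

To distinguish them, run RT-PCR across the intron on both strains, with no-RT and genomic DNA controls. Use a roughly 150 to 200 bp spliced product on 3% agarose, and sequence any extra bands. Retained intron points to the first cause, and a shifted junction to the second.

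Test redesigns by building the single-loxP version directly and checking its colour before remaking the marked allele. If it stays pink, use a longer natural pombe intron, or go scarless with Cas9 or ura4 replacement and 5-FOA.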